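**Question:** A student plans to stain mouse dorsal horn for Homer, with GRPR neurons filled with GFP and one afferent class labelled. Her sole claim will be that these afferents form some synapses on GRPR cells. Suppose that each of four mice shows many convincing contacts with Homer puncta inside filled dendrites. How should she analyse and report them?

**Model answer:** She recognises synapses through a marker, and markers can perform unequally across cell types. Homer is indeed very weak at many GRPR neuron synapses, which lowers totals and may skew input fractions. Those measurements call for viral PSD95-tagRFP.

However, overlooked synapses matter only when a conclusion depends on how many there are, or on their absence. Hers rests on contacts that she can see, and finding more could not overturn it.

She should keep the Homer stain, follow each contact through the optical sections as usual, and present examples from every mouse as anatomical evidence that the connection exists.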